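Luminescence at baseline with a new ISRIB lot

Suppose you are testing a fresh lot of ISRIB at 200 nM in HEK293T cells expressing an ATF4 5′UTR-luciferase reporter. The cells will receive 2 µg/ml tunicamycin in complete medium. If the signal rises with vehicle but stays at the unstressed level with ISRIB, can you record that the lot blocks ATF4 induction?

Yes, this is the expected behavior of active compound. A baseline reading overstates the block when these cells are starved of cysteine and methionine, where some induced ATF4 protein survives ISRIB and a blot is needed. Your cells are in complete medium, and their stress comes from tunicamycin. Under that treatment, 200 nM ISRIB blocks endogenous ATF4 in HEK293T cells along with the reporter, so the luminescence gives the right answer. No additional Western is called for. Record the block and put the lot into use.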